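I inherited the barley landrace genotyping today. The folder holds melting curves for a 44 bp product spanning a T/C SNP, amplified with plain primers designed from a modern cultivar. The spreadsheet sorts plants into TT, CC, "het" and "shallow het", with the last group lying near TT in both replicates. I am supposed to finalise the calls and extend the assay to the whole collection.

Ordinarily I would merge the two heterozygote groups, but that would hide a warning. Some C chromosomes may mismatch a primer and start amplifying late, so other heterozygotes could already be sitting under TT. I cannot excuse a 5' mismatch, even though evidence for its effect is slight: overwriting it never restores the lost copies.

I need outside primers and about 500 bp of sequence from a shallow heterozygote, an ordinary one and an apparent TT. If anything varies beneath either genotyping primer, I will retire this assay. The doubtful calls can wait.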